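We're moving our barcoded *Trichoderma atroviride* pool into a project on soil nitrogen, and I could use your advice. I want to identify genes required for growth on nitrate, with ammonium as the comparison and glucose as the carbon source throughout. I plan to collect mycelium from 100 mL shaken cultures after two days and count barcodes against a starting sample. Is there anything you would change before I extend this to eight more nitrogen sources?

What catches my eye is that your DNA will come from submerged mycelium. On sugars such as glucose, that material gives nearly unrelated replicate scores against the starting pool in this species, with R about 0.1. Conidia newly formed on agar give about 0.6. The mechanism remains uncertain, and your nitrate-versus-ammonium comparison may show a smaller gap, so measure it before expanding.

First check that the fungus sporulates on both nitrogen sources. Then use one spore stock for three flasks and three agar cultures per source, preparing all starting samples the same way. Harvest flasks as planned, and wash new conidia off the plates after 84 hours at 28 °C. Score nitrate against ammonium within each format. Look at replicate correlation, scatter and whether expected mutants, such as those lacking nitrate reductase, drop out.

If neither format works well, try more inoculum, reads and replicates, and retest, as improvement isn't guaranteed. Keep flasks if both work equally well. If plates are still plainly better, screen spore to spore on every source that permits sporulation.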